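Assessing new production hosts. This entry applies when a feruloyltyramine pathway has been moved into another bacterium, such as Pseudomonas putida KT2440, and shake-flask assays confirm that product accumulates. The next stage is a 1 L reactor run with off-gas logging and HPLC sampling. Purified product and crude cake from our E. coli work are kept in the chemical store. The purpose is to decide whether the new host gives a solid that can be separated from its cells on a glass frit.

1. Add no stored product to the reactor. This choice matters most. In E. coli broth, pure or crude seed suppresses supersaturation but can clog the frit, without raising titer or preventing the early respiration drop. Seeding could therefore make a usable host look unsuitable.

2. Use defined salts medium at pH 7, which keeps the substrates dissolved while the product precipitates.

3. After enzyme expression, feed ferulic acid at about 5 mM/h with 10% excess tyramine at 22–28 °C. This suits E. coli at an OD600 of 50–75, and another host may need less.

4. Allow spontaneous nucleation. Dissolved product may reach seven to ten times its apparent solubility before falling to about 0.2 mM, and this needs no correction.

5. Follow the carbon transfer rate. A drop of roughly half that recovers within five hours is tolerable. A sustained drop with rising substrate indicates failing metabolism, so use a slower feed if it comes early and harvest if it comes late. Precipitation does not always protect cells.

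6. Assay supernatant and whole broth, dissolving the latter's solids in pH 11 buffer. Precipitated product equals total minus dissolved product, so supernatant alone would miss most of it.

7. Vacuum-filter immediately through 16–40 µm sintered glass and record the time taken. Holding broth beyond two days at 4 °C impairs filtration and would distort the assessment.

8. Wash once or twice with 30–50 mL of 2% HCl, then dry. Determine filtrate loss and purity by mass as well as by peak area, since HPLC does not see every contaminant. Aim for under 0.5% loss and over 95% mass purity.

9. Revisit seeding only if unseeded runs fail. The evidence against it is slight, and other hosts, smaller doses, sieved seeds and later additions remain open questions. Include an unseeded control and decide by filtration time and recovery, because low supersaturation does not establish that a broth will filter.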